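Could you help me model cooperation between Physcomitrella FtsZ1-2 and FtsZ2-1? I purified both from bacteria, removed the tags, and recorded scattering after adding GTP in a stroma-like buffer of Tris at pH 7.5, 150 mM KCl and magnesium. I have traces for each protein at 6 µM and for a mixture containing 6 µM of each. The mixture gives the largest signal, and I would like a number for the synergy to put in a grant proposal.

Repeat the measurements before modelling them. Both moss proteins aggregate around neutral pH, so imitating the stroma may have given you mostly precipitate, which also scatters.

1. Prepare fresh protein in 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, including 0.5 mM GDP during tag cleavage.
2. Most importantly, run assembly in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Set the pH with KOH, since sodium is inhibitory. Raising potassium causes precipitation.
3. Compare 7.5 µM of each isoform alone with a mixture containing 3.75 µM of each. Your original mixture had double the protein.
4. Add 5 mM GTP at 25 °C and monitor 350 nm. Check by electron microscopy that filaments require GTP.
5. Report the mixture's lag relative to that of each isoform. A shorter lag than either would support cooperation. Amplitudes are harder to interpret because FtsZ2-1 scatters more strongly.

Support for this recipe is limited, so spin a GTP-free aliquot to verify solubility. State in the proposal that chloroplast rates may differ.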